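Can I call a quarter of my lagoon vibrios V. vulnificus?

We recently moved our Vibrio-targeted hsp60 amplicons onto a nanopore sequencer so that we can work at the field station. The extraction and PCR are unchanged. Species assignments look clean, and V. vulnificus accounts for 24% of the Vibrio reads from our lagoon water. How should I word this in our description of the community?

Best answer: Call it a probable overestimate, perhaps about double the cell share. Changing sequencers leaves upstream bias intact. V. vulnificus, like V. cholerae, tends to be overrepresented. Both carry hsp60 on each of their two chromosomes, and primer affinity may contribute, so simply halving is unreliable.

The evidence covers just one primer pair, so test yours. Extract and sequence an even mixture of counted cells of your main species, and calculate each efficiency as read share divided by cell share. Divide lagoon shares by these efficiencies, rescale to 100%, and verify with uneven mixtures.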